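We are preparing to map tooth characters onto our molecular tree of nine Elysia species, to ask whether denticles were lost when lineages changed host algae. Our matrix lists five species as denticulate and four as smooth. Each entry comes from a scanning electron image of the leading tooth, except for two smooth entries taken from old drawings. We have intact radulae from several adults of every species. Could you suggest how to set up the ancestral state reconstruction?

First rescore your radulae by scanning electron microscopy, covering every accessible, fully formed tooth in the ascending limb and the entire descending limb. An animal whose leading tooth is smooth may carry denticles on older teeth, so your apparent evolutionary losses could reflect which tooth was photographed. Begin with the four smooth species, treating the drawings as unconfirmed, and then do the other five, which could also be mixed.

Record each tooth's position relative to the leading tooth and its state. Accept smooth only after tilting, and set aside concealed, dirty or broken edges as unscorable. For each animal and limb, count how many scorable teeth have denticles.

Then rebuild the matrix. Any clear denticles show that the animal produces them, while smooth requires their absence from both limbs. Keep mixed radulae as an explicit observation. Run the reconstruction with them coded as denticles present, then as a separate state, and see whether the inferred losses survive.

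The frequency and cause of mixing are unknown, so compare your adults before attributing it to wear or diet.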